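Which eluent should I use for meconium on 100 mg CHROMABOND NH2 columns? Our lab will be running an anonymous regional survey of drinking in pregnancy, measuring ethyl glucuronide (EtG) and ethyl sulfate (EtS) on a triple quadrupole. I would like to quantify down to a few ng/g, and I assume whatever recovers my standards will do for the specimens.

Most people reach for ammonia in methanol. Your standards would come through almost completely, but your meconium would give big interferences.

Leave the hexane lipid steps in your prep, and use 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile to get EtS. Going by bench experience, EtG stays on the column with the impurities. Flush those impurities with 1 mL of 1% formic acid in methanol, rinse with methanol, and dry. Then get EtG with 1 mL at 3%. Dry down the two fractions before combining them, and build your curve in blank meconium.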